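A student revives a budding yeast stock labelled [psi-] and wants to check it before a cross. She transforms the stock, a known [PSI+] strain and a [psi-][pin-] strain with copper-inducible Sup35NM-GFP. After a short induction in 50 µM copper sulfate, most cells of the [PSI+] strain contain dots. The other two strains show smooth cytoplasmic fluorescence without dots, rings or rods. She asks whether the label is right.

**Question 1. When does smooth fluorescence give a false impression of [psi-]?**

It misleads when the reporter fails to reveal existing aggregates. Sup35NM-mCherry usually looks diffuse even in [PSI+] cells, probably because proteolysis frees soluble pieces that still fluoresce. A negative is also uninterpretable with any tag if the known positive stays diffuse.

**Question 2. Does either concern apply to her stock?**

Neither applies. Her tag is GFP, and the same construct under the same conditions produced dots in the known [PSI+] strain. Her assay can therefore detect existing aggregates, and she has no reason to change tags or look for cleavage products.

**Question 3. How should she score it?**

She should read the images in the usual way. For each strain, she divides the number of cells with foci by the number of fluorescent cells examined. Her stock matches the negative control and falls far below the positive, so she scores it as [psi-]. After routine independent confirmation, such as finding no SDS-resistant Sup35 by semi-denaturing agarose electrophoresis, she can set up the cross.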